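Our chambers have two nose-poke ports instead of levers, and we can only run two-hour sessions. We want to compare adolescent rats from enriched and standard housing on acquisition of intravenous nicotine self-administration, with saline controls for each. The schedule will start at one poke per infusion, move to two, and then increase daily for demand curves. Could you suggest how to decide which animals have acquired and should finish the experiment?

Avoid making port preference at the end of training your only gate. With levers and 23-hour sessions, some adolescent rats take considerable nicotine indiscriminately and then discriminate during escalation. Counting them narrows a strain difference in acquisition. Whether that carries over to short nose-poke sessions isn't established, so build in a check.

First, write down your escalation scoring window and what counts as substantial intake. For the latter, start with the upper 95% confidence limit of the saline mean and adapt it to your chambers.

Over the final three consecutive training sessions, pass rats whose mean infusions exceed that saline limit and whose active-to-inactive poke ratio averages at least 2:1. Escalate these along with heavy takers lacking only the preference. Any of the latter reaching 2:1 count as late acquirers and join the demand analysis.

Work out the housing gap in percentage acquiring without and with them. Identical gaps mean the rule leaves that comparison unaffected. Extra testing can only add passes, so treat the counts as separate answers and show both next to intake for the whole cohort.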